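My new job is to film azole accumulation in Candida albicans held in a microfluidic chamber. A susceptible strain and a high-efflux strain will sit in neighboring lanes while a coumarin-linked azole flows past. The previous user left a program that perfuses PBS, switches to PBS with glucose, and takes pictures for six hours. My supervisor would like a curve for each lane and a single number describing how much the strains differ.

The reservoirs need changing first. That program would suit rhodamine 6G, but with this probe I could film two dark lanes all day, before and after the glucose. Coumarin azoles seem to accumulate visibly only in growing cells, so I need rich medium flowing throughout loading.

I'll start from overnight cultures diluted 1:50 in YPAD and grown for two hours at 30 °C. Once the cells are trapped, I'll perfuse YPAD containing 1 µM probe and watch for budding. Support for the medium effect is narrow, so a pilot should put both strains through YPAD, PBS and PBS with glucose, with a final rinse to check whether background hides the signal.

Six hours worries me too. The compound inhibits ergosterol synthesis, and late brightening could mean damaged membranes are admitting more of it. I'll take my number, the difference in background-subtracted intensity, at around two hours or before any upturn. If I can get the less potent enantiomer, I'll run it alongside and stay ahead of the point where the two probes' curves separate.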